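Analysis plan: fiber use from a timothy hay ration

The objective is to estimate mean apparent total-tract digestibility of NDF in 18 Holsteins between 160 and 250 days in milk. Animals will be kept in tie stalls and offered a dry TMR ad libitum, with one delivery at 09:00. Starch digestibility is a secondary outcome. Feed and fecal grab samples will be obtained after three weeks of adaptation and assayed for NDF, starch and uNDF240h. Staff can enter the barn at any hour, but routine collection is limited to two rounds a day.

Feces will be collected 12 and 24 hours after feed delivery, at 21:00 and the next 09:00, for three consecutive cycles, and the two results will be averaged for each cow.

**Rationale.** A single morning round would be easiest, but it would probably underestimate NDF digestibility. Fecal uNDF240h tends to reach its low point 0–4 hours after a morning feeding and its high point at around 12 hours. Since it moves proportionally more than fecal NDF, the calculated value follows it. A poorly chosen hour can introduce about one to three percentage points of bias, which replication does not remove. The chosen pair roughly balances the extremes. Starch digestibility appears insensitive to timing and will use the same samples.

**Processing.** Actual feeding and collection times will be logged. Dried feces will be combined in equal weights across days, giving a 12-hour and a 24-hour pool per cow. Ration samples will cover the same days.

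**Calculation.** With all concentrations expressed on dry matter, each pool will yield:

Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal nutrient / diet nutrient)]

We will report the mean of the cow averages with its confidence interval. The difference between pools will be given as an approximate daily range. No fixed correction will be applied.

**Verification.** Evidence for this schedule is slight. Late in adaptation, five cows will therefore also be sampled every 3 hours for three days, with equal dry weights pooled by cow. If their paired estimates lie consistently above or below these composites, the collection times will be changed before the main sampling.

**Contingency and scope.** If night work becomes impossible, one daily sample at 17:00, 8 hours after delivery, will replace the pair. Any switch to silage or repeated feeding will require measuring the daily curve first. Accuracy against total fecal collection will remain untested.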